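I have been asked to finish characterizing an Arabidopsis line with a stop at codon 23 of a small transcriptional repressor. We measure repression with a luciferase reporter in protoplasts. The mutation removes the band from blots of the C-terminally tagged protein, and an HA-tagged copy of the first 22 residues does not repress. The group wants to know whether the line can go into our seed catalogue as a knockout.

The plant's peptide has no HA attached, so I haven't tested it yet. Nine extra residues could disable something this short even if the bare peptide represses fully, and the blot cannot see it. How often this happens is unknown, so I'll check. In protoplasts lacking the gene, I'll compare untagged wild type, the untagged mutant, empty vector and a codon 2 stop with no downstream in-frame starts, my null. From normalized luciferase signals, I'll calculate (null − mutant)/(null − wild type). A value near zero supports lost repression, while one near or above one rules out the knockout label.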